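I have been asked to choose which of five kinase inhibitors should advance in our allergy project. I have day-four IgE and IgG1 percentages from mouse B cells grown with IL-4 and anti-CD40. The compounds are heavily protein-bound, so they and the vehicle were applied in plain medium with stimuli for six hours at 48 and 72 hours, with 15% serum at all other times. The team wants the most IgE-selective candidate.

IgE switching in these cultures depends partly on glucocorticoids from serum, whereas IgG1 barely notices their brief removal. My vehicle baseline is therefore probably depressed for just one of the isotypes I am comparing. Normalizing to vehicle cannot repair the ranking, because an inhibitor that blocks the steroid's contribution, as IκB kinase inhibition does, may have had less to block.

I need a rerun with corticosterone in both dosing windows, which restores the signal without protein. First I will split each mouse's cells among uninterrupted serum, plain windows, and windows with doses around 100 ng/mL, keeping washes and solvent equal. I want the dose at which the IgE percentages give (supplemented − plain) / (uninterrupted serum − plain) close to one.

Then I will test all five inhibitors and vehicle at that dose and rank them by IgE suppression with IgG1 spared. Parallel steroid-free wells will help show which effects depend on the hormone. My recommendation must remain provisional, since this dependence may not hold in human cells, and mice maintain baseline IgE without the B cell glucocorticoid receptor.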